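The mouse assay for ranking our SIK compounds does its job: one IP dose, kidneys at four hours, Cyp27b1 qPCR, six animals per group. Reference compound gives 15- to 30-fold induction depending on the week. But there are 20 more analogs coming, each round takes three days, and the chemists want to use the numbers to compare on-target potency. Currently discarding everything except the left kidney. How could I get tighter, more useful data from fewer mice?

Start by collecting terminal plasma and the right kidney to measure drug levels. Cyp27b1 induction at one dose mixes potency with absorption, clearance, tissue distribution and hormone responses, so the chemists could easily end up optimizing exposure while thinking they had improved potency.

1. Rank all 20 in cells first. Run eight-point curves using SIK2/SIK3 NanoBRET or loss of HDAC4/5 phosphorylation, then take the best five or six into mice, allowing for solubility and microsomal stability. This saves the most animals.

2. Relate response to unbound exposure. Measure compound by LC-MS/MS and correct for plasma and tissue binding, since total kidney concentrations can mislead. Small tail samples at about 30 minutes and two hours will catch compounds that peak early and disappear.

3. Spread animals across doses. Three doses about threefold apart with two mice each, fitted against individual exposure, tell you more than six at a possibly saturating dose. That gives a coarse ranking, so add animals for the finalists.

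4. Share controls. Test several analogs per round against three or four vehicle and four reference mice. Analyze delta Ct relative to that week's reference. Your 15- to 30-fold range is only one cycle and may mostly reflect the low vehicle baseline, which you can check in your existing runs today.

5. Standardize the biology and sampling. Fix sex, age, diet and dosing time, and stagger injections so every harvest is at four hours. Pulverize the whole kidney, because uneven cortex sampling adds noise, and use two stable reference genes.

6. Save plasma for PTH, FGF23, calcium and phosphate. An analog that raises PTH can induce Cyp27b1 indirectly and look deceptively potent, while rising FGF23 may dampen induction. SIK inhibitors don't always raise PTH, so check each compound you dose, including the reference. Sample at one to two hours as well as harvest, since a rise may fade by four hours and leave calcium and phosphate normal. Flag compounds that raise it, and benchmark against a structurally unrelated inhibitor that leaves PTH flat in your mice (try SK-124).

A lone nonresponder with almost no drug on board probably had a misplaced IP injection, so set that exclusion rule beforehand. If bioanalysis isn't available yet, freeze the samples anyway, give the chemists the cell potencies, and report the mouse numbers as activity at that dose.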